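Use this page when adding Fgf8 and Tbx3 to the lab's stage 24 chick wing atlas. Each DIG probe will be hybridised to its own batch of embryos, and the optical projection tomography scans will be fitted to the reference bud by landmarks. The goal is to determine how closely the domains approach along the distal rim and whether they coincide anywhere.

1. Fix without glutaraldehyde, which would raise autofluorescence.
2. Avoid dark NBT/BCIP for Fgf8, because the ridge signal maps into mesenchyme and creates false overlap with its neighbours.
3. Detect it with peroxidase-conjugated anti-DIG and Alexa Fluor 568 tyramide, following the kit with volumes increased for whole embryos. Tyramide maps show much less Tbx3 overlap, an advantage that may partly reflect stage.
4. Scan, warp and flag overlaps along the rim, since even these maps cannot dependably resolve adjoining layers.
5. Hybridise sections through flagged regions, and record coexpression only where both genes occupy the same part of one layer.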